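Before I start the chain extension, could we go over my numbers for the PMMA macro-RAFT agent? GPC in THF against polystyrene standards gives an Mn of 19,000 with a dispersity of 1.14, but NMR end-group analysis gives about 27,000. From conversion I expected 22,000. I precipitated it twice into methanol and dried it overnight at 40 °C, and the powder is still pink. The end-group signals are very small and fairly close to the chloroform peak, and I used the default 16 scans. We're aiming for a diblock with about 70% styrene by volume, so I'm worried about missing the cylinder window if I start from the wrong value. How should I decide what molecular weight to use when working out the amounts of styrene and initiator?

I'd use 22,000 for now. Polystyrene calibration in THF usually reads PMMA somewhat low, so your GPC is consistent with that. The NMR is the weakest estimate, because tiny signals beside chloroform integrate poorly.

1. Rerun or recalibrate the GPC against PMMA standards if you can, and use that value.
2. Repeat the NMR in deuterated acetone or dichloromethane, with 256 scans and a relaxation delay of at least 10 seconds. If it still reads well above the corrected GPC, some chains have probably lost their end groups. Pink only shows that some remain.
3. Calculate styrene by mass. For 70% by volume, you need about 2.1 g of polystyrene formed per gram of PMMA, whatever the Mn. Stopping at 30% conversion means charging about 7 g of styrene per gram.
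4. Use 0.1 to 0.2 equivalents of initiator, or about 0.75 to 1.5 mg of AIBN per gram of PMMA, at 65 to 70 °C.

Your Mn uncertainty therefore mainly affects the domain spacing, while conversion decides whether you hit the cylinder window. Run a small trial, follow conversion with aliquots, and check that the GPC peak shifts cleanly. Then confirm the purified diblock's composition from the aromatic and methoxy integrals.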